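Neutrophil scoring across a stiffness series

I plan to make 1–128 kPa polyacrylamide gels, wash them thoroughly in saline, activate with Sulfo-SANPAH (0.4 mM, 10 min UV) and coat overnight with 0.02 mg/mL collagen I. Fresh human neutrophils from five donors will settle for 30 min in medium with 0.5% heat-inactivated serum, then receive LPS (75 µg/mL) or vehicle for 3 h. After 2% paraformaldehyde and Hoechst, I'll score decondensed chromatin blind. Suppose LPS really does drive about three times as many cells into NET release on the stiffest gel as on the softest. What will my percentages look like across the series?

Each percentage will combine the response to LPS with whatever NET release occurs without it. Neutrophils are easily disturbed, so it is reasonable to wonder whether isolation and contact with collagen could contribute much of the count. To obscure a threefold effect, that background would have to approach the size of the LPS response or vary strongly with stiffness.

Neither is likely here. Fresh neutrophils kept for three and a half hours in a little serum generally show only a few percent of decondensed nuclei, and collagen I alone is a weak stimulus. Thorough washing removes residual acrylamide, and every gel receives the same coating and handling. Your vehicle wells also measure the background at each stiffness, including any effect of the surface itself.

A small background changes the arithmetic only slightly. As a rough illustration, if LPS drives 10% of cells into NET release on the softest gel and 30% on the stiffest, a 3% background gives about 13% and 33%. The raw ratio is then about 2.5, and subtracting the matched vehicle values returns it to three.

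The absolute values will depend on the donor and LPS preparation, so compare stiffnesses within each donor and treat the five donors as your replicates. The threefold difference between the ends does not fix the shape in between, which could be gradual or level off before 128 kPa.

You should therefore see vehicle values staying low and fairly flat, while the LPS values climb with stiffness, for example from roughly 10–15% at 1 kPa to roughly 30–40% at 128 kPa. After vehicle subtraction, the stiffest gel should score about three times the softest.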